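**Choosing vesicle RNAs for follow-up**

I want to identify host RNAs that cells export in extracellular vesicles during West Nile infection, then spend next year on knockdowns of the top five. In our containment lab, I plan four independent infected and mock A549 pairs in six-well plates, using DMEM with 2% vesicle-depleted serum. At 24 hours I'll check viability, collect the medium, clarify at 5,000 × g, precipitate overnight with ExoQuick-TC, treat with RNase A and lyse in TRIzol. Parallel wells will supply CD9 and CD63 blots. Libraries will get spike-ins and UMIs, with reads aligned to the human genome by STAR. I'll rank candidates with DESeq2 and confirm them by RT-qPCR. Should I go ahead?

Let's follow what ends up in the pellet. ExoQuick is a polymer precipitant, so it collects vesicles along with protein-RNA complexes, lipoproteins and West Nile virions. At roughly 50 nm, the virions easily survive a 5,000 × g spin, and by 24 hours they should be plentiful. The infected pellet therefore contains classes of particle that the mock pellet lacks.

Does RNase A rescue us? It removes exposed RNA, but RNA inside an envelope or shielded by Argonaute or ribosomal proteins can survive. Aligning to the human genome discards viral reads, yet keeps any host RNA travelling with virions or protein complexes. I am unsure how much host RNA these small virions carry, but even modest extra leakage from infected cells could enrich protected fragments. Good viability argues against massive lysis without excluding this, because a few dying cells can release a great deal of RNA relative to vesicles.

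Our checks would not reveal the problem. CD9 and CD63 blots show that vesicles are present, but not that they carry the RNA. Spike-ins and UMIs improve counting, and RT-qPCR on the same kind of pellet would faithfully confirm the same contaminants.

Other worries are weaker. Residual serum RNA is shared by both arms and should be modest with 2% depleted serum. An RNA might rise simply because the cell makes more, but it would still be exported, which is our question.

I would not choose the five from this preparation, as I think the risk of ranking non-vesicular RNAs is substantial. We should make two changes. First, we should isolate vesicles by CD9/CD63 immunocapture, scaling up the medium as needed and checking virion carryover with an envelope protein blot. Second, before any knockdown, we should require each candidate to survive proteinase K followed by RNase, but disappear when detergent is added.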